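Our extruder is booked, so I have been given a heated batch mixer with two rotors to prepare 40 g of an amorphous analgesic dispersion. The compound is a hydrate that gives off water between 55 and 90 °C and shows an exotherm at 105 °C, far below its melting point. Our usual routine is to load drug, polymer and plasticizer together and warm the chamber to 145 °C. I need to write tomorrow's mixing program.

Warming everything together could let the drug dehydrate, become disordered and recrystallize before the polymer can accept it. An extruder can separate melting from drug addition by distance, and here I can use time. I will flux the polymer and plasticizer alone, cool the measured melt to about 75 °C, and confirm that the torque is manageable. Only then will I add the undried hydrate, kneading hard immediately to capture the disorder. This is an untested transfer from extrusion, so I will repeat it with anhydrous compound and compare both between crossed polarizers.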